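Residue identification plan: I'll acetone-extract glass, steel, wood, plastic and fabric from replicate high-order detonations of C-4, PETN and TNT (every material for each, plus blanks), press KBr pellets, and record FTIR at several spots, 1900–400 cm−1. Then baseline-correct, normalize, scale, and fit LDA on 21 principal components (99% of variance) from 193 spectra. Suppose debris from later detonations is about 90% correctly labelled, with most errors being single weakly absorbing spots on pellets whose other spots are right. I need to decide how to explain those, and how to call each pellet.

Your errors make most sense when you consider what a KBr pellet normally contains. The method was built around a milligram or so of fairly pure solid, ground evenly through the salt, so that any spot represents the whole and absorbs well above the noise. A high-order detonation leaves very little explosive, mixed with soot and extracted substrate, and it can dry into scattered crystallites. Some spots will therefore hold almost none. Normalization enlarges their noise and background to full scale, and LDA must still assign a class.

You could reasonably wonder whether the model has instead learned noise or the collection surfaces, since 21 components is a fair number for 193 spectra that share pellets. But every material occurs with every explosive, so substrate is a poor shortcut, and the 90% comes from later detonations. Overfitting large enough to matter would spoil that performance, while substrate learning would tend to mislabel whole pellets or particular materials. Isolated weak spots among correct neighbours fit neither pattern well. Your window also contains the strong nitro, nitramine and nitrate ester bands, so there is a real chemical basis for the separation.

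I would explain those errors as most likely reflecting locally scarce, unevenly distributed residue and the resulting poor signal-to-noise ratio. You can check this by comparing their unnormalized diagnostic bands with those of neighbouring spots and the matching blanks. Call each pellet by the majority of its spots, ideally after applying a minimum signal threshold set from the blanks and training data. One weak dissenting spot should neither overturn the call nor be reported as a second explosive. If all spots are weak, or strong spots disagree, call the pellet inconclusive and measure more spots or regrind it. Report the 90% as per-spectrum accuracy, alongside the per-pellet accuracy, which should be higher.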